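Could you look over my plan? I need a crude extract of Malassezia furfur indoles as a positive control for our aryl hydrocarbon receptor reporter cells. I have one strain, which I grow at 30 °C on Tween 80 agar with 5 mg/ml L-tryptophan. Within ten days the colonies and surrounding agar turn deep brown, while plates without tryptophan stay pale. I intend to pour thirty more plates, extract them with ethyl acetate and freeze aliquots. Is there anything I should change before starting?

Your strain already turns deep brown on the very plates you intend to use, so keep them.

Tween 80 agar causes trouble when isolates are being ranked, particularly at 0.5 mg/ml tryptophan or less. A capable producer can stay pale there, because pigmentation depends on the strain and on carbon and sulfur supply as well as nitrogen. That job calls for peptone-free mDixon or a sulfate-containing minimal medium, with pale isolates retested on the other. You have no pale isolate to interpret and no ranking to make, and Tween 80 agar at 5 mg/ml is a usable way to prepare active metabolites.

1. Pour the thirty plates with your present recipe. Add some without tryptophan, and set aside a few tryptophan plates to remain uninoculated.
2. Check that the starting culture is pure, spread it evenly and incubate everything together at 30 °C for your usual ten days.
3. Harvest the agar along with the yeast, since pigment is both retained and secreted.
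4. Extract with ethyl acetate in a fume hood, filter and evaporate gently. Process both kinds of control in the same way.
5. Dissolve each residue in DMSO, using the same volume per plate harvested. Protect the solutions from light, because tryptophan photoproducts can also activate the receptor.
6. Test serial dilutions in the reporter cells beside the control extracts and a matched DMSO control. Check viability so that cell damage does not distort the response.
7. Choose a dilution that gives a clear signal above the controls without harming the cells, and freeze single-use aliquots.

Colour alone does not establish receptor activity, so let the reporter result decide whether the batch is fit for use. Use LC-MS if you also need to know which indoles it contains. There is no need to try another medium first.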